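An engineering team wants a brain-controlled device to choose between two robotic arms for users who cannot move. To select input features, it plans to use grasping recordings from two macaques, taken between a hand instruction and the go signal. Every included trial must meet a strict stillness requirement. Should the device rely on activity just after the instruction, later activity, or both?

**1. Why not simply choose the window with the best neural accuracy?**

Accuracy does not reveal where information comes from. Trials accepted as still can contain minute movements that identify the hand, a finding limited to one macaque at present. Those movements are a possible, unproven source of early transient tuning. Features that depend on movement could fail in someone who cannot move.

**2. What should the team test first?**

It should keep continuous motion, measured against a pre-cue reference, and predict the instructed hand from it with a cross-validated linear classifier. Each monkey's accepted trials need their own test, spanning cue and delay. Reliably beating shuffled labels signals a possible confound.

**3. How does the answer determine the features?**

With uninformative motion, both windows remain reasonable choices. With informative motion, the team should compare tuning in trials matched for movement against equally numerous random trials. It should set aside features whose tuning disappears only after matching, and carry those that persist into further device testing as candidate cue or selection signals.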